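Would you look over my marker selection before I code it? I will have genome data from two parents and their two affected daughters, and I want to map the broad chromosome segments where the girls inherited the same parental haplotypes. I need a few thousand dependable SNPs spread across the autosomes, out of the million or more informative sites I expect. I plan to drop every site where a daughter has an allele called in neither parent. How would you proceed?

Keep your filter. It would be dangerous in a search for the causal variants themselves, where one overlooked parental allele can cost you a true compound-heterozygous gene. Your markers, however, are redundant. If you discard a few real ones, their neighbors trace the same segments.

Choose well-covered, confidently genotyped SNPs that are heterozygous in one parent and homozygous in the other. Drop the inconsistent sites as planned, thin the rest to a few thousand evenly spaced markers representing both parents, and build the haplotype map from those.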